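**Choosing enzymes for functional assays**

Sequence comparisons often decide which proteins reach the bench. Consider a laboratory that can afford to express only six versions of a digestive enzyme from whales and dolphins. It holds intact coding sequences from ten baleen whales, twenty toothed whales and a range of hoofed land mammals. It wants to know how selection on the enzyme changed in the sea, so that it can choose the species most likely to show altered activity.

Most people would first label every cetacean branch as test in RELAX and choose species on the strength of that result. The model, ω(test) = ω(reference)^K, then applies one exponent to dN/dS throughout the clade. Toothed whales could drive significant intensification (K > 1) while baleen whales are relaxed (K < 1), and the laboratory would overlook good candidates for reduced activity.

The choice should therefore rest on two further runs, defined in advance. Test baleen whales and toothed whales separately, internal branches included, against the same explicitly specified land mammals. Leave the other whale group unlabelled each time, and correct for multiple tests.

If both estimates fall on the same side of 1, the pooled result can guide sampling. If they fall on opposite sides, repeat the pooled run without the apparent driver, report both groups, and divide the six assays between them. A nonsignificant group remains unresolved and should not be discarded. The assays are still needed, since a gene under relaxed selection can encode a working enzyme.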